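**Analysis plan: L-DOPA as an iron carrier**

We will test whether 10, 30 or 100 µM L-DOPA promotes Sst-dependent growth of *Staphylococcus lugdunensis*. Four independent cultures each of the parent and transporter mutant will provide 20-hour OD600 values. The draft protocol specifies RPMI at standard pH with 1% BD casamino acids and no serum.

The draft medium lets the parent gather iron through Sst unaided while the mutant often fails, which would obscure any L-DOPA effect. We will therefore restrict iron with heat-inactivated horse serum, titrated from 0.05% using one casamino acids lot. The chosen level must prevent growth in both no-ligand controls, permit it in both excess-iron controls, and let 50 µM norepinephrine revive the parent alone. Each strain's endpoint will be treated OD minus untreated OD. We will call L-DOPA active through Sst if it consistently boosts the parent without rescuing the mutant.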